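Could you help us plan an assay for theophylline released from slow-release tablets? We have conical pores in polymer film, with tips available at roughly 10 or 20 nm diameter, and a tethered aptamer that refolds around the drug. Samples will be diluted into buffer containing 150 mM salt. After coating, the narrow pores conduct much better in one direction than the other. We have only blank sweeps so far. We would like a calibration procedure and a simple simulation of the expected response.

The natural first move is to apply whichever polarity conducts best and watch that current. I would base your assay on the opposite polarity.

Refolding alters two things together. A thinner aptamer coat has more concentrated charge, which boosts the strong direction and suppresses the weak one. It is also thought to hinder ion movement in either direction. The changes thus offset each other in the strong direction and reinforce each other in the weak one. A thickening coat reverses both, again leaving the useful signal in the weak direction.

1. Sweep both ways and identify the weak branch. With the electrode on the cone's wide side referenced to the tip side, it should be positive. Calculate r = log10(|I(+V)|/|I(−V)|). About −0.5 is typical of coated pipettes, though your film may differ.

2. Determine whether the tethered aptamer shrinks or swells, by molecular dynamics or quartz crystal microbalance. Rising frequency points to shrinkage. Do not guess from the drug's charge.

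3. Use the 10 nm tips, so that the radius is near the coat's thickness of roughly 5 nm. The wider ones may give nothing.

4. Collect complete sweeps across a broad dilution series, reaching well below the solution Kd. Plot (I − Iblank)/Iblank on the weak branch near 0.5 V. Shrinkage should give a decrease and swelling an increase. Dilute tablet samples into whatever range proves responsive.

5. Simulate the coat as charged and permeable. As its thickness goes from h0 to h, set charge density to ρ = ρ0·h0/h and internal diffusivity to D = D0·h/h0. Charge alone predicts too little response. The diffusivity rule is assumed, so expect only qualitative agreement.

6. Confirm that r becomes more negative for shrinkage or less negative for swelling, and that a scrambled coat ignores theophylline.

Support for this picture comes from one pipette design. Your polymer has its own geometry and surface charge, so inspect both branches before committing.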